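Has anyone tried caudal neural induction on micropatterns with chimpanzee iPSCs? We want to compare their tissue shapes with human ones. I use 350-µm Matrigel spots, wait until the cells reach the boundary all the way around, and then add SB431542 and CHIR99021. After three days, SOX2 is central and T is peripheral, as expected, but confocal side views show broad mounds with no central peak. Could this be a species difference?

Human colonies also mostly form domes when induced at confluence, usually with SOX2 and T in the right places. Your markers therefore cannot rule out a late start. Repeat with both species, adding 10 µM SB431542 and 3 µM CHIR99021 while most spots are at least about half covered and some matrix remains exposed. After three days of daily changes, score side views for a distinct peak on a flat base. The density effect is known mainly from one human line, so include confluent controls to test whether it holds in chimpanzee cells.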